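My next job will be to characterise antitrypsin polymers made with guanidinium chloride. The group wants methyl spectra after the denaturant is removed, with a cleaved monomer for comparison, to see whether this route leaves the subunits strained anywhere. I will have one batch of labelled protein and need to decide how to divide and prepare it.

A single batch makes Glu-C tempting, as it escapes trapping. But its P5–P4 product differs from small heat-induced polymers around the base of sheet A, just where I might diagnose strain, while chymotrypsin's P1–P1′ product barely differs at all. The four residues absent from the inserted strand are probably responsible, though the new position of the chain end could matter too.

Whether that advantage extends to denaturant-induced polymers is unsettled. I'll begin with the canonical cut and test the fit.

That means two parts bovine chymotrypsin to three parts antitrypsin by moles, a night at 37 °C, and then protease inhibitors. Anion exchange in 20 mM Tris, pH 8.0, with NaCl rising from 0 to 1 M, will clear out complex and intact protein. Both NMR samples will share a buffer at 328 K.

I'll inspect the whole overlay before interpreting anything, including valines 145, 173, 311 and 321. Widespread disagreement would make me question the monomer as a model for these polymers. I can't predict my recovery, so a generous share of the batch goes to the chymotrypsin digest.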